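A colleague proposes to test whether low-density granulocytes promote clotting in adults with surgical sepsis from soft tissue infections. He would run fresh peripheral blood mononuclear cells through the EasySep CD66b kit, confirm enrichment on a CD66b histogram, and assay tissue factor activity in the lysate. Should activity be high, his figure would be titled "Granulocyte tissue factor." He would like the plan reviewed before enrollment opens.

The title claims more than the histogram can support. When this kit is used on fresh mononuclear cells from adults with surgical sepsis, it yields both CD66b-high granulocytic cells and CD66b-low CD14⁺ monocytic cells. Activated monocytes are a major source of tissue factor, so a minority could account for much of the activity.

There is no established figure for the monocytic share, and he should measure it in a few products. After Fc blocking, he should stain for viability, CD14 and CD66b, with a control omitting CD66b to locate background. He should then plot the two markers for live single cells, without trimming monocytes from the scatter gate. Every CD14⁺ cell with dim or background CD66b belongs in the monocytic count.

Unless that count is negligible for this assay, the figure should give both proportions and refer to CD66b⁺ cells from the mononuclear layer. If he wants the original title, he should first try CD14 depletion ahead of selection, then assess composition, yield and activation again before committing patient samples to it.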